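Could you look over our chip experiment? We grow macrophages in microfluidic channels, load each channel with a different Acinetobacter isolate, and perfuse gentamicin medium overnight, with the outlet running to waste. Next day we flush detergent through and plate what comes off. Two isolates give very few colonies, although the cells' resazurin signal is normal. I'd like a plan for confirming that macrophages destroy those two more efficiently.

Start collecting your outflow. Bacteria leaving macrophages alive are currently poisoned or swept away, which mimics destruction, and resazurin can miss the few cells ejecting them.

Rinse the channels thoroughly, perfuse without antibiotic for about two hours, and plate all the effluent (S) and the channel lysate (L). If S/(S+L) is high for those two isolates, their low counts don't establish killing.

Multiplication would inflate S, so incubate macrophage-free effluent from every isolate and count colonies at intervals. Turbidity can overlook the first divisions. Collect for less time if counts climb within two hours.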